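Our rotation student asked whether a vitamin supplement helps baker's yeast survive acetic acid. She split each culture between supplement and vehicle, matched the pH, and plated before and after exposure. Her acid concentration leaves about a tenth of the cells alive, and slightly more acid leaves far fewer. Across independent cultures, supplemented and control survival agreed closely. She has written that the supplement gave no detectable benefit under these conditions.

A hasty negative can label a useful compound inactive when the challenge lies far beyond the dose needed for maximal killing, where death may be harder to prevent. That would call for retesting where killing first levels off. Her challenge is still on the slope, since a little more acid kills many more cells, and it leaves room for a tenfold improvement. The ordinary comparison therefore holds. She can keep her sentence, adding both concentrations and the ratio of supplemented to control survival with its confidence interval.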